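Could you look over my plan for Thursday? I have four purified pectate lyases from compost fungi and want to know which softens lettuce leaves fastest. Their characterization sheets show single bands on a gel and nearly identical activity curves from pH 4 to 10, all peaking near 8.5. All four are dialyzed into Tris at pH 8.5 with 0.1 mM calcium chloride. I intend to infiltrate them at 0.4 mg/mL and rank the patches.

Go ahead with your single buffer. A shared buffer distorts a ranking when the enzymes prefer different pH values, because some then work far from their best. Each would need dialyzing into its own optimal buffer. Your curves already coincide, and your Tris sits at their common peak, so no candidate is handicapped.

Keep protein and calcium equal, and infiltrate final dialysate beside each enzyme, since alkaline buffer alone can injure lettuce. Include an inactivated enzyme control. Score softening at about five hours and daily for up to a week, then report the order at pH 8.5.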